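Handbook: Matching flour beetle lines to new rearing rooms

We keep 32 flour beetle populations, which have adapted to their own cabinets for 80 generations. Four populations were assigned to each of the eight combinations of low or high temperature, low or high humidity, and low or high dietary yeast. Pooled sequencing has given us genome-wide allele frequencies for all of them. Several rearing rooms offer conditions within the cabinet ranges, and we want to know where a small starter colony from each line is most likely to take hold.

Fit all three variables together in one latent factor mixed model (LFMM), and calculate the geometric genomic offset as usual.

1. Confirm the design. When populations are few and variables are correlated, a joint fit divides their effects noisily, and fitting each variable separately can rank destinations better. Here every combination is equally replicated, so the variables are uncorrelated and that problem does not arise.
2. Standardize the cabinet conditions as X, and give the rooms the same scaling so that differences are comparable.
3. Put the frequencies of all L SNPs passing quality and frequency filters in Y. Choose K from a genetic principal component analysis to account for background structure.
4. In R's LEA package, run `B <- lfmm2(Y, X, K=K, effect.sizes=TRUE)@B` to estimate each SNP's response to each variable.
5. Calculate dᵀBᵀBd/L, where d holds the differences between a line's cabinet and a room. This weights each difference by its genetic effects.
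6. Prefer each line's lowest-scoring room. The score measures mismatch and is not a probability of success.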